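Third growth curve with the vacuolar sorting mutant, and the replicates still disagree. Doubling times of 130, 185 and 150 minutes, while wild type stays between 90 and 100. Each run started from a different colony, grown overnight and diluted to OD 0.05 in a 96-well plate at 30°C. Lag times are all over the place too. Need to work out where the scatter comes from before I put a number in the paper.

My best bet is real differences between the starting colonies, since each run used a new one and wild type is steady. Faster clones could carry suppressors, and slower ones could be petites. Next is the state of the overnight, because vacuolar mutants often survive stationary phase poorly, which would explain the lags and could distort the fits. Third is measurement, as clumping or settling could affect only the mutant.

One plate should separate these. I'll streak fresh from the freezer, take four mutant colonies and two wild type, note their sizes, and patch each on glycerol to identify petites. From each I'll prepare both my usual overnight and a culture kept below OD 0.8 for at least five doublings, then start all at 0.05 in triplicate. Positions will be randomized, with medium in the outer wells and continuous shaking. I'll also check the inocula for clumps and stain for dead cells with methylene blue.

If colonies differ under both conditions, and again on retesting, the cause is heritable. I'd then exclude petites and, if the rest still disagree, backcross and measure fresh segregants. If the log-phase cultures agree, the overnight was the problem and that becomes my standard preculture. If wells from one culture disagree, it's the plate assay, and I'll fall back on shaken flasks with briefly sonicated samples.

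Before any of that, I can refit the existing curves as log of blank-subtracted OD over the same linear window, roughly 0.1 to 0.4 in cuvette units. A fixed time window would turn variable lags into variable doubling times, so this alone might remove much of the scatter.

For the paper, I want the mean and SD from at least three independent isolates, repeated on separate days with wild type alongside and the individual points shown. For now, the data support saying the mutant grows more slowly, but 155 minutes is too shaky to quote.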